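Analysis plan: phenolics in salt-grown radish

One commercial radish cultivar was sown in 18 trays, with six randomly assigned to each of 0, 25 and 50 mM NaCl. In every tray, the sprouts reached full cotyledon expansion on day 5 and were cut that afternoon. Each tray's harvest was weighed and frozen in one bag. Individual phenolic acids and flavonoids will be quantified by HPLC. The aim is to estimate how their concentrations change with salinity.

One sample per tray can mislead when a seed lot reaches the harvest stage in waves, for example a week apart. Early and late sprouts may then differ in composition and in their response to salt, and salt may change their proportions. Such cohorts need separate samples and their own term in the model. Here, sprouts at every dose were ready on the same day, so each tray holds one cohort and a pooled sample is appropriate.

Each bag will be freeze-dried and ground to a uniform powder, and 0.1 g will be extracted. Extraction and injection order will be randomized. Concentrations will be expressed per gram of dry mass, with repeat injections averaged to give one value per tray.

Each compound and class total will be analyzed by one-way ANOVA, with salt level as the factor and six replicate trays per level. We will inspect residuals and log-transform where spread increases with the mean. Dunnett's procedure will compare each dose with the control, and all effects will be reported with 95% confidence intervals.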